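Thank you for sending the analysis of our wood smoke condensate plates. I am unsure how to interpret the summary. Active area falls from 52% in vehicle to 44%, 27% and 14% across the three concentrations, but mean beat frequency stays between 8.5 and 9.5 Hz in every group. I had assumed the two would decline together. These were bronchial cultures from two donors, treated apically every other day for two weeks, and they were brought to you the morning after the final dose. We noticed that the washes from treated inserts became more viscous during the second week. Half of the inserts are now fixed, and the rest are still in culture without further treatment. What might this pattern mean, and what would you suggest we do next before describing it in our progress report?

The two can change independently, because frequency is measured only where cilia still move. Your result suggests that less of the surface is beating, while the remainder beats at the vehicle rate.

After two weeks, my first suspicion is loss of cilia or ciliated cells, possibly with a shift towards mucus production. The viscous washes also make it plausible that intact cilia are trapped under mucus. Cell death could contribute, since released DNA thickens washes too.

I would suggest these steps:

1. Image the live inserts soon, including vehicle, then wash with warm PBS for 10 minutes and image again after 30 to 60 minutes. A rapid rebound indicates trapping. If mucus persists, try a brief wash with about 1 mM DTT.
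2. Measure TEER and save the washes for MUC5AC and DNA assays. Add a resazurin viability assay, since badly damaged tissue can still register some active area and a plausible frequency.
3. Stain the fixed inserts for acetylated tubulin, MUC5AC and nuclei. Ciliary coverage falling with active area supports cilia loss, preserved coverage suggests immobilisation, and fewer nuclei indicate cell loss.
4. Follow the live inserts weekly for three to four weeks, since replacing ciliated cells is slow.

For the report, show each donor separately and write: "Repeated exposure reduced active ciliary area from 52% to 14% at the highest concentration, while frequency in the remaining active regions was maintained. The cause is under investigation."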